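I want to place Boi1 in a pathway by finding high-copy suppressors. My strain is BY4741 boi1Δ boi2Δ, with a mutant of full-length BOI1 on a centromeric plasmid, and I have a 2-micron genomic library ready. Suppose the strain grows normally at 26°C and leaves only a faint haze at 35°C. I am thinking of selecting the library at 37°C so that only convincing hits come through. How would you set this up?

Best answer: Some boi1 mutants of exactly this kind grow better at 37°C than at 35°C. In the BY4741/2 double deletion, certain plasmid-borne alleles of full-length BOI1 grow at 26°C, fail at 35°C and grow quite well at 37°C. If yours is one, the hotter selection will fill with colonies that owe nothing to their library plasmids. A rise in the lipid PI(4,5)P2 at 37°C might compensate for a faulty PH domain, although another heat response, such as chaperone induction, could be responsible instead.

Here is how to run it.

1. Grow the strain at 26°C and keep the allele on its centromeric plasmid. Attempts to integrate these alleles fail.

2. Measure the temperature where the plates will sit. With only two degrees separating failure from growth, you need the real value.

3. Spot identical serial dilutions of the mutant and its parent on matched plates. Put one at 35°C and the other at 37°C for two days. If the parent does well on both and the mutant is clearly better at 37°C, your allele has the reversal. Confirm here that it fails at 35°C.

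4. Transform in the library, and transform a separate aliquot with empty vector. Use medium that selects for the plasmids.

5. Select at 35°C, with the empty-vector plates next to the library plates. A warm spot in the incubator could look like rescue, and the control will reveal it. If the control grows, check the temperature before picking anything.

6. Recover the plasmids from candidates, put them into fresh mutant cells at 26°C, and retest at 35°C with empty vector on the same plate.

Do not rank hits by whether they also grow at 37°C, since the unsuppressed strain may manage that by itself. Sequence the inserts that restore growth at 35°C while the vector control fails.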